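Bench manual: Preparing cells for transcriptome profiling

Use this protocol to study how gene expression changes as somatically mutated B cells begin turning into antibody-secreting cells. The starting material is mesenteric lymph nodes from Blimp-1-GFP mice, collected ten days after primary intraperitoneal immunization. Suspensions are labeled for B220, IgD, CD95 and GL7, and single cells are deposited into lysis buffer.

1. View all B220-positive, IgD-low, CD95-positive cells on a GL7 versus GFP plot. Gating on GL7 first favors early stages, because it seems to fade as Blimp-1 increases.
2. Take both dim and bright GFP cells from the GL7-positive region, since both carry mutations.
3. From the GL7-low or negative region, take bright cells only. These are mutated, whereas their dim neighbors are mostly germline and probably extrafollicular.
4. Check antibody sequences from a few cells in all four fractions, because support for these gates is sparse and comes from spleen.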